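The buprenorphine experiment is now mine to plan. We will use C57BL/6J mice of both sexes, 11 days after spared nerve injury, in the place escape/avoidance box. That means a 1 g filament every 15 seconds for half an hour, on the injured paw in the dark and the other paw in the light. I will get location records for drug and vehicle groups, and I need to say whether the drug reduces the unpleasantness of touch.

What does the drug have to reduce? Vehicle males should climb by roughly 15 percentage points in time spent in light. Females under these conditions can show no detectable climb. Session totals could hide that from me, and averaging the sexes could water down a real effect.

Perhaps the filament is too mild to outweigh the females' liking for darkness, but that is untested. Early exploration might instead mask their avoidance, and the males might simply be habituating. My first steps are the same regardless.

I will size groups from pilot variability, since small groups could miss even a halving of the male climb. Then I will plot each vehicle mouse's percent time in light in six five-minute bins, by sex, and look at starting values. Its shift is the last bin minus the first. For each sex, I need the 95% interval, mean ± t × SD/√n, to lie above zero.

Where it does, I will estimate buprenorphine shift minus vehicle shift with its own interval. That is workable, though I cannot claim it captures aversion better. For any statement about sex differences, I will test sex by bin in a repeated-measures mixed model, as shifts alone can miss one.

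None of this tells me why a curve rises, so I also need injured, unstimulated mice of each sex. If stimulated mice shift clearly further, that supports avoidance, and I will measure against those controls from then on. If they do not, my first try will be 4 g every 10 seconds, after training with two five-minute confinements per chamber. That works in females with inflammatory pain, but it is not established after nerve injury and might hurt the good paw too.

I will pool only if both sexes show avoidance against controls, with similar starts, shifts and drug responses. Failing that, I will compare treatments within any sex that passes, and show a failing sex's data with the drug effect marked inconclusive.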